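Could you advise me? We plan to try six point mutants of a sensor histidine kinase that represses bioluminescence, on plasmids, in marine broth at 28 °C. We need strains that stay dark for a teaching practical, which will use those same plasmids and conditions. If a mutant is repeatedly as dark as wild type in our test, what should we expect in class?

Expect it to stay dark. Your test does resemble a risky one, since an outcome that needs little activity can conceal a large loss. Bloodstream trypanosomes, for instance, grow normally without most of their mitochondrial ATPase. Likewise, a badly weakened kinase can repress light fully, so that an important residue gets dismissed unless autophosphorylation is measured directly.

But that error requires an inference from the cell's response back to the enzyme, and you make none. Darkness under these conditions is the very property you want. Read the light alongside wild type and empty vector as usual, and choose the dark strains. You needn't purify anything.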